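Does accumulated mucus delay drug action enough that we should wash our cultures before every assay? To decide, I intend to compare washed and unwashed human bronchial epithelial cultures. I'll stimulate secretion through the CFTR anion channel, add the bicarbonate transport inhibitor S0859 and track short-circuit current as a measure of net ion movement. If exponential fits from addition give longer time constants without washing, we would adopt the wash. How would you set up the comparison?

Separate the decline from what precedes it. Human bronchial cultures respond to S0859 with a slight, temporary gain in current and then a modest loss. If washing changes that gain, your fits could suggest faster drug access where there is none.

For both washed and unwashed cultures, prepare matched controls with 10 µM CFTRinh-172, a CFTR blocker that leaves the rise present. Compare S0859 with solvent, keeping secretion positive, and find when the transient has ended in both groups.

Try I(t) = I∞ + A·exp(−t/τ) on the unblocked recordings from there. I∞ is the settled current, A is the amplitude and τ is the apparent time constant, which includes access. Don't subtract a control that stays under its baseline, as you would lose real inhibition.

Whether this window yields dependable rates is unsettled, so repeat with a later start. If τ is stable in both groups, use the comparison in your washing decision. If it shifts, or the transient occupies most of the fall, report only plateau inhibition and decide about washing on other grounds.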